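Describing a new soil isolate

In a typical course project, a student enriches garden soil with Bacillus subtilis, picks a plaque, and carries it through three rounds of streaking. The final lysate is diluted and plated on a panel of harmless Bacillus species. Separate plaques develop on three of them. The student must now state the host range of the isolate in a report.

Plaques show that something replicated, but they do not identify it. A stock streaked three times may still contain two unrelated phages and will plaque on the hosts of either. Attribute the range to the lysate until it passes independent checks. Assemble its sequencing reads de novo, looking for additional genomes, and measure many intact particles by electron microscopy, looking for distinct groups. In a mixture with clearly different tails, provisionally assign the longer tail to the genome with the longer tape measure gene. One genome, one particle type and PCR-matched plaques on every host support a single phage.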